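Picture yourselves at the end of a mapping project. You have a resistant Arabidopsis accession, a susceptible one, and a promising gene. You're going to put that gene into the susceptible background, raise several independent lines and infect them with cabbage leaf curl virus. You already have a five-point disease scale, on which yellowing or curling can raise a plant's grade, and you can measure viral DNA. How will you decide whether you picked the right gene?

The usual approach is to reuse the mapping scale and expect the donor's health, and its flaw is that the worse symptom decides everything. A single transgene can remove much of the yellowing and cut viral DNA about tenfold or more through two weeks, yet leave the curling almost as it was. Your green, curled plant gets a 3, and you throw away a gene that works.

So in your first infection, write down two numbers per plant, each running from 1 for absent to 5 for severe almost throughout. Do that at 10, 14 and 28 days. Test each symptom against infected susceptible controls with Mann–Whitney. Run qPCR at 8 and 14 days, and divide the control load by the line's load.

If the symptoms move together, keep your old scale. If they split, keep both numbers and look at the virus. A lower load supports partial resistance, and an unchanged load suggests tolerance. When independent lines give you less virus and at least one reduced symptom, accept the gene, even though the donor looks better.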